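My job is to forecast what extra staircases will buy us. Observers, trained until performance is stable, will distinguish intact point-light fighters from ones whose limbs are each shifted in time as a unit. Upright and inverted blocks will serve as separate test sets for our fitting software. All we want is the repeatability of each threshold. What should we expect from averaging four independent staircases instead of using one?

Learning across runs is the obvious worry, but these observers will already have levelled off.

I pause longer over the fact that both alternatives keep their parts intact. A manipulation that spoils something shared can leave a discrimination untouched. Whole-limb shifts give about equal upright and inverted thresholds, probably because both figures look human and suffer alike when turned over. Anyone seeking an inversion cost would need to desynchronize the joints within limbs.

But that misleads only if someone interprets the difference between orientations, and we want just the scatter of each estimate. Averaging reduces independent error by the same factor whether or not the two thresholds coincide.

I'll keep the whole-limb stimuli and run four staircases per orientation. Standard error falls with the square root of the number averaged, so I expect it to halve.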